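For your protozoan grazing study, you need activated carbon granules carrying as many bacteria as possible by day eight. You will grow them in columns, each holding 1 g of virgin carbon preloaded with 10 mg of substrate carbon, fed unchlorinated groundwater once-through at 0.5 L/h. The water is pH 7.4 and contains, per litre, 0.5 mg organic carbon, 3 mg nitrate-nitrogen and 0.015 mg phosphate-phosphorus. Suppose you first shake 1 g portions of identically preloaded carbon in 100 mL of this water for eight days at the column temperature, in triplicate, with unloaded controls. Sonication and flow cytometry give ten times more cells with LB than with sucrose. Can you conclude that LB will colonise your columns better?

A tenfold difference in triplicate is unlikely to be counting noise, and your unloaded controls cover growth on the groundwater and carbon alone. Sonication might release cells somewhat differently from the two biofilms, but with the same carbon and treatment, that is a poor explanation for so large a gap. What matters more is whether the same thing limits growth in the flasks and the columns.

Each flask receives 10 mg of substrate carbon, but its 100 mL of water supplies only 1.5 µg of phosphorus and 0.3 mg of nitrogen. If the substrate were all accessible, a yield of roughly 40% would give 4 mg of biomass carbon, requiring about 80 µg of phosphorus and nearly 1 mg of nitrogen. Sucrose contains neither element, so those flasks have about a fiftieth of the phosphorus they need. Bacteria can economise on phosphorus, and the granules might leach a little, but you cannot count on either to close that gap. LB brings its own nitrogen and phosphorus in yeast extract and tryptone. It could therefore win tenfold simply by relieving the nutrient shortage.

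Each column, however, receives 96 L over eight days, delivering about 1.4 mg of phosphorus and 290 mg of nitrogen. That is nearly twenty times the estimated phosphorus requirement, so even partial capture could remove the handicap on sucrose. Flow also carries away desorbed substrate that a flask retains, and the two loadings need not wash out equally. LB might still win, but its advantage in the flasks was measured under a limitation that the columns may largely lack.

So no, there is a substantial risk that the flask ranking will shrink or reverse under flow. Compare LB and sucrose in replicate columns at 0.5 L/h, and choose on attached cells per gram at day eight.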